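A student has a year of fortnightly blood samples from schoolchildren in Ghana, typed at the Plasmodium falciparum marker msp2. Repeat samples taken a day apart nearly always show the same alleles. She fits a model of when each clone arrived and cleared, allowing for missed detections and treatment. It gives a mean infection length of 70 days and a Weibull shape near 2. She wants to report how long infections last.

**1. What would hastily labelling 70 days a lower bound get wrong?**

It would borrow a warning from vivax, where single-locus models split long infections into short ones joined by relapses, underestimating both duration and time to relapse.

**2. Can that happen here?**

No. Falciparum has no dormant liver stage, so her model has no relapses with which to join episodes.

**3. What should she report?**

She should give 70 days with its credible interval. Falciparum duration is generally recovered unless detectability is low or the shape is small, and neither applies.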